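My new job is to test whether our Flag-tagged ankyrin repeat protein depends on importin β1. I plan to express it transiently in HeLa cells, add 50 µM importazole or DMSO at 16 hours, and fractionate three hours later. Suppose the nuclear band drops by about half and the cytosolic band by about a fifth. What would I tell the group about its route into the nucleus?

I wouldn't discard that blot just because nothing piled up in the cytosol. In transiently transfected HeLa cells, importazole can weaken both bands even while import is impaired. The drug might keep transcription factors needed by the plasmid out of the nucleus, or it might kill the most heavily transfected cells, but neither explanation is established. I also couldn't credit the whole nuclear loss to blocked import.

First, I need a non-nuclear Flag-tagged protein in parallel dishes, given drug or DMSO on the same schedule. It will show nuclear background and any general decline.

Next, I'll count viable cells and blot whole lysates for both constructs against a total-protein stain. Labs don't all see the same thing: with other proteins, lower doses and longer exposures, totals can hold steady or rise. My control may not track my protein, either. Our dose could be toxic, so if viability or totals drop sharply, I'll first try less drug or less time.

Then I'll fractionate in three independent experiments, measuring nuclear Flag over lamin A (N) and cytosolic Flag over GAPDH (C). For each, I'll calculate R = (N_drug / N_vehicle) / (C_drug / C_vehicle). My supposed numbers give 0.5 / 0.8, or about 0.6, which points to an extra nuclear loss. This cancels a uniform decline but not one confined to a compartment, and I can't trust it if the nuclear band is near background.

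For support without the drug, I can try co-immunoprecipitating importin β1 and imaging mutants that bind it poorly.

The lysates will decide how I read the fractions. Unchanged totals and clean fractions, with a nuclear fall and cytosolic rise, would mean ordinary redistribution. If my protein's total rises or strays from the control's, I'll normalize to its own total and confirm by imaging. If both totals fall similarly, I'll report impaired import only if R is reproducibly below one and the control shows no similar nuclear loss.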